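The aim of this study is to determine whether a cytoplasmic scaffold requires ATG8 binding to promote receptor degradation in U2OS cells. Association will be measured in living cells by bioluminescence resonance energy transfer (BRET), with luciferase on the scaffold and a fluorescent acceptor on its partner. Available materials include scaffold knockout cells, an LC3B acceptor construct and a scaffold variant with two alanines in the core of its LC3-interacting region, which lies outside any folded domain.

Comparisons. An LC3B measurement alone could misclassify a variant that still functions through other paralogs. We will therefore add a deletion of the core and C-terminal flank, provisionally −1 through +8 relative to the aromatic position. Wild type and both variants will be measured against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2 at matched donor and acceptor expression, with p62 as a positive control.

Calculation. We will divide acceptor emission by donor emission, subtract the ratio obtained with unfused acceptor, and express each value as a fraction of wild type for that paralog.

Classification. A variant will be designated binding-deficient only if its signal falls strongly and reproducibly with every wild-type partner. Its expression, distribution and stability must be preserved. If both qualify, the alanine variant takes priority. If neither does, we will reconsider the endpoints and search for additional motifs.

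Interpretation. Both variants will undergo rescue testing, and rescue by a partial binder will be treated as inconclusive. Since this deletion design has support from only one protein and could disrupt other activities, individual paralog knockdowns will provide an independent check.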